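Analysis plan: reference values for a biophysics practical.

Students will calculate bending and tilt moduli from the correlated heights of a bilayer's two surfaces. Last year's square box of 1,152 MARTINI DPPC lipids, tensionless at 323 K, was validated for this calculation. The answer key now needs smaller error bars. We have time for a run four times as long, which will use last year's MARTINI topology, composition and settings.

We will keep the box and extend the run. An inherited box can become too small when a new force field or composition lowers qd, the wavevector above which leaflets stop undulating together, as happens on moving DPPC from MARTINI to CHARMM36. Here production uses the very model that was validated, so qd stays near 1.1 nm⁻¹ and enough wavevectors remain. We will fit both moduli and qd to the leaflet cross-spectrum below 0.9qd as usual, taking errors from equal-magnitude wavevectors and changes in fitting range.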